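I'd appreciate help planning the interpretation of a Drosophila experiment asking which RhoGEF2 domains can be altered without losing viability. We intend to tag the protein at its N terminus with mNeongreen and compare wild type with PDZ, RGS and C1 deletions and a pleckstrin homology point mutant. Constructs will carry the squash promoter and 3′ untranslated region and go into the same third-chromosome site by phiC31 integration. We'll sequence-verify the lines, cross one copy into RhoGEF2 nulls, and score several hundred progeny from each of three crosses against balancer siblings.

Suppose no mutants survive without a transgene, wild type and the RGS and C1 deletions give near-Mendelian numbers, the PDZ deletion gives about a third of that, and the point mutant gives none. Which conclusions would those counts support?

Let's imagine that our domain assignments proved wrong despite correct sequences, dead nulls and full wild-type rescue. What could those controls miss? The first candidate is the amount of each mutant protein. We have the same promoter, untranslated region, landing site and copy number, so transcription should be closely matched. A mutation could still destabilise the protein, but to explain no survivors it would have to push levels below the rescue threshold. A substitution designed on the domain's surface is unlikely to do that, while a buried one would deserve more suspicion. Dose is therefore a secondary explanation, and mNeongreen fluorescence or a blot in viable carriers checks it easily.

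The other unseen contribution comes from the mothers. Our null progeny come from heterozygous females, which load wild-type RhoGEF2 into their eggs. That can cover early requirements such as cellularisation and gastrulation. It cannot explain adult rescue, because siblings without the transgene receive the same supply and die, but it defines which stages we have tested.

The counts thus support the direct reading. Tagged wild-type protein is functional, and the RGS and C1 domains are individually dispensable for zygotic viability under squash-driven expression. The PDZ domain contributes substantially but is not essential, since about a third of the expected flies survive. The pleckstrin homology mutation abolishes rescue, supporting an essential role for that domain, although the counts do not identify the activity lost. Whether RGS or C1 is needed in early embryos requires replacing the maternal supply as well.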